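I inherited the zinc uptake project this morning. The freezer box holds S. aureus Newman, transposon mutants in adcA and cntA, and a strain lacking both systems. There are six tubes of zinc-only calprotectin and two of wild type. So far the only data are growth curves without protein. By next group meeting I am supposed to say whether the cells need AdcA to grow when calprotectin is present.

It is tempting to spend the plentiful tubes, but what would they tell me? Without AdcA, the cells rely on staphylopine, which binds several metals. The zinc-only protein leaves manganese and iron loose, and they seem to get in the way of that route. I could end up handicapping the backup and crediting AdcA with a role it doesn't have against the real protein.

So the two wild-type tubes must answer the question. I won't flood the medium with manganese to make them zinc-specific, since that risks the same distortion. I'll keep added manganese and zinc at 1 µM each and choose doses from harmless to strongly inhibitory for Newman.

After blanking, I'll take R as each strain's treated OD over its untreated OD, then plot 1 − R(mutant)/R(parent) against dose. A flat line for adcA would be believable. If the double mutant does worse than both singles, I'll read that as overlap.

The variant can have its own panel, labeled as zinc restriction with other metals available. I expect adcA to lag there, though the evidence is too slim to predict how far.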